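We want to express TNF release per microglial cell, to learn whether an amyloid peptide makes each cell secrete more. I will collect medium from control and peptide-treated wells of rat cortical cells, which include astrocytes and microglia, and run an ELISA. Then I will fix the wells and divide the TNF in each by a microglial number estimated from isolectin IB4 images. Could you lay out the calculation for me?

Get the denominator from Iba1 staining. IB4 brightly marks only round microglia in these cultures, so overlooked ramified cells would inflate your TNF per cell. If the peptide rounds cells up, controls would be inflated more, which could hide a real increase. Count Iba1-positive cells of all shapes in random fields, and multiply the mean by well area over field area. Divide each well's total TNF by that number. Unless co-staining shows that IB4 finds the same cells as Iba1 with and without peptide, reserve it for round cells and normalize to Iba1.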